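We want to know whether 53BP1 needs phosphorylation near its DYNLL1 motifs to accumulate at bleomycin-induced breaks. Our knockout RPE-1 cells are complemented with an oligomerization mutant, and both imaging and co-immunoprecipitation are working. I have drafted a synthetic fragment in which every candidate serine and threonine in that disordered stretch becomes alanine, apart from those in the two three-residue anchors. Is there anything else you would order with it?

DYNLL1 grips a strand about eight residues long, so preserving three does not preserve the site. An alanine five residues upstream of an anchor can loosen binding and compound a defect at the other motif. Your oligomerization mutant relies on that binding, so your draft could lose foci for reasons unrelated to phosphate.

Redesign the fragment to keep each anchor, at least five residues before it and a couple after it native, including borderline positions. Mutate only the sites outside. Then order the protected substitutions as separate constructs, individually and combined, keeping the other motif untouched in each single mutant.

Compare all of them with the parent and a double-anchor mutant in your current backbone. Score foci and quantify binding before and after bleomycin, remembering that a surviving band does not show that binding is sufficient. Binding that ignores treatment but falls with mutation suggests direct weakening. That mechanism is likely rather than proven, so check it with unphosphorylated wild-type and mutant fragments. Normal foci with the redesigned fragment would clear only the sites you changed.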